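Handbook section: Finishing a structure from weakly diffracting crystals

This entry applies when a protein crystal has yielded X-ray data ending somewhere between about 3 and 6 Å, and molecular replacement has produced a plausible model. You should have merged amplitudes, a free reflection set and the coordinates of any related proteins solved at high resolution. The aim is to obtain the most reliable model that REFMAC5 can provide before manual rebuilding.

Data this coarse call for different settings from routine work.

1. Specify MAKE HYDROGEN NO. Although riding hydrogens introduce no parameters, they typically cost around half a point of R free here. The reason is unknown and the effect may depend on version, so compare paired runs if you want them for clashes.
2. Leave X-ray weighting on automatic. Small fixed values look cautious but generally fit worse, and resolution does not predict the best value.
3. Prepare ProSMART restraints from homologues with identity and coverage of 75% or more. These supply geometry that your data cannot resolve.
4. Refine for 40 cycles without jelly-body, using EXTERNAL WEIGHT SCALE 10, EXTERNAL WEIGHT GMWT 0.02 and EXTERNAL DMAX 4.2. This draws the model towards the homologues.
5. Continue from the output for 20 cycles, swapping external restraints for jelly-body at sigma 0.01. Relaxing afterwards tends to work better than combining both.
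6. Inspect Ramachandran statistics and difference maps, because a lower R free can still leave regions needing rebuilding.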